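A yeast geneticist would naturally take the biggest colonies on an editing plate for the successes. Yet when the CRISPR plasmid contains two copies of one promoter, they tend to be failures. Recombination probably strips out the editing machinery, and the relieved cells race ahead.

Now consider T cells carrying an HIV reporter. Over a week, integrated copies dwindle, probably because cells expressing viral genes fall behind. A drug that both blocks integration and silences the virus can then seem to block nothing. In each case, growth has chosen the sample for us.

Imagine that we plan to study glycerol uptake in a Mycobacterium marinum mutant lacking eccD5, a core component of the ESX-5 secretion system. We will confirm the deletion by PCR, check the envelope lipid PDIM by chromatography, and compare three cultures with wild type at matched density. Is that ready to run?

Ask yourselves why this mutant is alive, when its missing gene is normally essential. A lethal burden leaves only cells that have some way round it. The yeast probably shed their burden, and the silent virus imposes little. Our bacteria keep the deletion but tolerate it, and we happen to know that a leaky outer membrane allows this. Glycerol might slip in, and we would wrongly declare ESX-5 irrelevant.

So the plan needs another step, because a mutant can make PDIM and still leak. Put discs with 200 µg ampicillin and 25 µg clavulanic acid on triplicate lawns of the exact parent, the mutant and the complemented mutant. Verify that complementation restores PE_PGRS protein secretion. If both derivatives remain hypersensitive, infer a secondary defect, and confine your uptake conclusions to that leaky background.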